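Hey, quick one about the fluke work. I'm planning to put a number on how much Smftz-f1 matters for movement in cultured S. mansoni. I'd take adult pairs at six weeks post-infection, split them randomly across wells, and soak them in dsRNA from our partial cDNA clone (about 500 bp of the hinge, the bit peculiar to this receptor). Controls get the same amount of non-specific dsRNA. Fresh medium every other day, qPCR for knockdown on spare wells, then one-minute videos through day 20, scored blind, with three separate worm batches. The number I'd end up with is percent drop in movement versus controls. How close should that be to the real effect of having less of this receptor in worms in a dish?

Let's start with what we're measuring: movement in worms with less Smftz-f1, against worms handled identically. Random allocation and matched dsRNA take care of decline in culture and general effects of soaking, so we need something that acts on only one arm.

The obvious candidate is silencing of another gene. Our 500 bp gets diced into roughly 21-nucleotide pieces, and the control dsRNA wouldn't reproduce their accidental matches. But we've chosen the hinge, avoiding the conserved DNA-binding and ligand-binding domains where related receptors would be most vulnerable. As a rough estimate, 500 windows on two strands against 20 million transcript bases give about a 1% chance or less of a perfect random 21-base match. Shorter matches are commoner, but each siRNA is a small part of the pool, while the whole pool attacks our target. To shift the answer much, an accidental target would have to be substantially silenced and also matter for movement. That's unlikely, and a quick transcriptome search would expose any repeat or shared stretch.

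Next, we won't remove all the receptor, and protein will fall later than mRNA. That would matter if we were claiming a null phenotype, but we're asking about having less of it. Twenty days gives reasonable time for turnover, and qPCR tells us what transcript reduction goes with our number.

So we should expect the percent drop to be a fair estimate of the real effect, with uncertainty mainly from variation among wells and batches. I'd go ahead, keep dsRNA topped up at medium changes, and report the drop against same-day controls with its interval and the measured knockdown. It describes that degree of depletion at that time in culture, including any slowing that follows from the worms becoming less healthy without the receptor.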